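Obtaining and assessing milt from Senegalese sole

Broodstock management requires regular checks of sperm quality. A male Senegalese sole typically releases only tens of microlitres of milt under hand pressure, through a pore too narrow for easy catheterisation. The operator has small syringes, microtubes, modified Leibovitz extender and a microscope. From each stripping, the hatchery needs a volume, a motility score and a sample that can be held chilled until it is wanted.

The central rule is that milt should meet extender the moment it leaves the fish. It may seem tidier to collect dry, select clean fractions and dilute a measured volume. In this species, however, urine can hardly ever be excluded. It alters osmolality and pH, which is thought to set sperm swimming too soon. A few minutes of sorting and measuring therefore reduces motility and shortens storage life, while the rejected fractions carry away useful sperm.

1. Prepare a 1 mL syringe with four times the expected milt volume of extender, for example 200 µL for 50 µL. When unsure, assume a low yield. Position the liquid at the very tip and note its volume.
2. Massage the testes lightly several times, then work along the sperm ducts towards the pore.
3. Aspirate each drop into the extender immediately, with any accompanying urine, and mix gently. Retain the first portion, which may be the most motile, although the evidence is weak.
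4. Calculate milt volume as final volume minus preload. Verify very small totals by pipette in a microtube.
5. Bring the extender up to four times the milt volume. If it already exceeds this, record the dilution factor as total volume divided by milt volume.
6. Place the tube over ice and transfer it to 4°C.
7. Activate 1 µL in about 20 µL of seawater and read at a fixed time, such as 30 seconds, in triplicate. Reject samples for poor movement, whatever their appearance.

Chilled sperm still deteriorates within six hours, so use it early and retest after storage. Summaries should give both the share of samples still motile and their motility.

The established benefit concerns motility in this species. Milt diluted just after collection can still fertilise well when fresh, and preloading may matter less in fish that can be stripped cleanly.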